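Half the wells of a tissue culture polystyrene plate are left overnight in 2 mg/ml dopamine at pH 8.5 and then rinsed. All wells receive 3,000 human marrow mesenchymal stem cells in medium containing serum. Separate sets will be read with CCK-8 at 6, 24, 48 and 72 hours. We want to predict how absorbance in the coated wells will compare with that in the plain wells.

Blank-corrected signal equals activity per cell times cell number. If N cells are seeded, a fraction f attaches, and they double every T hours with activity a, then approximately

S(t) = a × N × f × 2^(t/T).

Plain culture plastic already supports growth. Contact with substantial polydopamine raises f, lengthens T and leaves a about unchanged, although free polydopamine has no such effect. Dividing coated (c) by uncoated (u) gives

R(t) = (fc/fu) × 2^[−t × (1/Tu − 1/Tc)].

Reasoning from stickiness captures only the first factor, a fixed head start. The second factor keeps shrinking and eventually dominates. Therefore, predict R above 1 for roughly 12 hours and below 1 over 24–72 hours, with cells multiplying on both surfaces.

To test this, estimate cell numbers from DNA at each reading. Signal divided by number should match between surfaces. During exponential growth, calculate T = elapsed time × ln 2 / ln(final count / initial count), and confirm slower division with EdU.

This pattern comes from one laboratory and others report mixed results, so measure R in a pilot.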